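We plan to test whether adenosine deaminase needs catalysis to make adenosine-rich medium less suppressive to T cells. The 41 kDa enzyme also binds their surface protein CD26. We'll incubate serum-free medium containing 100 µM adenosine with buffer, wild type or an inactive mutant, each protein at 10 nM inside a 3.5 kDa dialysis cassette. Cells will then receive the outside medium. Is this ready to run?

Comparing wild type with one dead mutant can be treacherous, because a substitution may abolish a second function whose contribution is then assigned to the first. Mutations that stop HIV integrase holding RNA, for instance, also cost it a host protein partner. Among enzymes, RNase L R667A fails to restrain migration while inactive Y312A succeeds, possibly because their protein contacts differ.

For that confusion to arise, the second function must have a way to affect the readout. Your enzyme stays behind a membrane and never meets CD26 or any other cellular protein. It is also far too scarce to remove appreciable adenosine merely by binding it. That leaves the chemistry it performs on the medium, so run the three conditions as planned.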